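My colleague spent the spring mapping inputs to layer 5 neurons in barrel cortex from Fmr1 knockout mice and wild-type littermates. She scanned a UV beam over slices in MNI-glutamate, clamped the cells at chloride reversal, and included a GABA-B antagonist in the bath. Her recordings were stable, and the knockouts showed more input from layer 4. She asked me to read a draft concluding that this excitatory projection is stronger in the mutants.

The telling detail is that her only antagonist of inhibition targets GABA-B receptors, leaving fast inhibition working at every stimulated site. Her beam activates parvalbumin (PV) interneurons along with excitatory cells, and their quicker spikes can hold those cells silent. Her holding potential affects only the patched neuron. If the knockouts have weaker PV inhibition, identical wiring could yield a larger map.

I advised against adding picrotoxin, which invites epileptiform events, and against rescaling, since the shortfall differs among layers. She should cross in PV-Cre, inject Cre-dependent halorhodopsin, wait 2–4 weeks and confirm expression throughout the scanned area. She should then map each neuron twice, once with 593 nm light spanning 7 ms before to 60 ms after each flash, at an intensity shown to stop PV spiking.

The genotype comparison belongs on those silenced maps, with silenced-to-control ratios for each layer. This explanation rests on little direct evidence, and those ratios will test it. For now, her data describe net drive with inhibition intact.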